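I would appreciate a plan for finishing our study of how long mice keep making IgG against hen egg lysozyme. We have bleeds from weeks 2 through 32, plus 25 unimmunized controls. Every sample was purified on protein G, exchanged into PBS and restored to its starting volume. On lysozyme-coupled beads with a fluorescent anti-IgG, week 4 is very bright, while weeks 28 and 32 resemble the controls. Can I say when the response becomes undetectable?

Yes, the ordinary analysis will tell you. Late negatives deserve suspicion when the beads are incubated with fresh or promptly frozen serum, because active complement can suppress weak signals below the cutoff. Laboratories disagree on how much this matters, so anyone assaying whole serum should check heated against unheated aliquots. Your samples went through protein G, which leaves you with IgG in buffer and no working complement system. Heating has nothing to correct here, so proceed with the material as it is.

1. Check your purification records for reasonably consistent IgG recovery. A poor preparation could resemble a declining response.
2. Run a twofold dilution series of a peak sample and a weak late sample. Choose a dilution that distinguishes weak binding from the controls, and dilute further any samples that saturate the assay.
3. Assay all time points in duplicate, keeping each animal's series on one plate. Include buffer blanks, antigen-free beads and the same positive reference on every plate.
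4. Calculate the cutoff as the mean plus three standard deviations of the median fluorescence values from your 25 purified controls, measured at the same dilution.
5. Confirm that the reference agrees across plates and that antigen-free beads remain near background. Repeat any sample whose duplicates fall on opposite sides of the cutoff.
6. Plot each mouse's signal against time. Note its last positive bleed and the first bleed after which it stays negative. Detectable IgG was lost somewhere between those dates.

If weeks 28 and 32 remain below the cutoff, accept that reading and report lysozyme-specific IgG as not detected under these conditions. Give the interval for each animal, since your sampling schedule limits how precisely you can date the loss. State also that the measurements were made on purified IgG, so the conclusion applies to that isotype only.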